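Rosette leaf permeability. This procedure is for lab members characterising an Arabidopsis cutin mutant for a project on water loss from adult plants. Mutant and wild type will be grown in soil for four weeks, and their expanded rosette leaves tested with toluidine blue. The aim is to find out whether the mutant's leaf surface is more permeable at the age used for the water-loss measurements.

Stain leaves of the same age and position as those you will use for water loss, because dye uptake describes the tissue at the time it is tested.

A different sample would be needed for a claim about the barrier before germination. A cutin mutant's seedlings can be leaky even when its fully expanded, immature embryos stain about like wild type, so such claims require dissected, stage-matched embryos. This project concerns only adult leaves, and the ordinary leaf test measures them directly.

1. Grow both genotypes together, with their pots intermixed. Humidity and light affect the cuticle, so both need the same conditions.
2. Choose comparable expanded leaves from several plants of each genotype. Separate plants provide the replication, and matching the leaves keeps age from confusing the comparison.
3. Handle each leaf by its petiole and reject any with scratches or insect damage. Wounds let dye in regardless of genotype.
4. Prepare one batch of 0.05% (w/v) toluidine blue in water. Sharing a solution removes concentration as a source of differences.
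5. Try a two-minute exposure on spare leaves, including a known permeable line if available. Adjust the time so that wild type stays largely unstained while the permeable line colours, which shows that the test can distinguish them.
6. Immerse the experimental blades for that fixed time, keeping cut petioles out of the liquid. Dye entering through a cut says nothing about the cuticle.
7. Rinse every leaf equally in water, so that loose dye is not counted as uptake.
8. Photograph the same leaf surface under constant lighting, and score the stained area with genotypes concealed. This keeps imaging and expectation from biasing the scores.

If the mutant consistently stains more, record increased permeability of the adult leaf and move on to the water-loss measurements.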